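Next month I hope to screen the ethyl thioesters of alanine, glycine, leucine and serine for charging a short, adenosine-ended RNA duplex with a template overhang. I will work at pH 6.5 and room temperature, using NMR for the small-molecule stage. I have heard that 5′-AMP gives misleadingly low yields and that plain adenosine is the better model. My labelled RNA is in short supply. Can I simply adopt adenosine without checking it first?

No. Adenosine is the right starting choice, but laboratories have not all obtained the same results, and you are changing the thioester too.

With alanine ethyl thioester at your pH, a 5′-phosphate monoester cuts diol acylation severely, in all likelihood because the additional charge raises the diol's pKa. Plain nucleosides react about as well as phosphodiesters, and their 5′-hydroxyl is scarcely touched. Expect a similar pattern with your other reagents, and test it within your first run as follows.

1. For each thioester, prepare separate tubes of 20 mM unprotected adenosine and 20 mM 5′-AMP, with 200 mM thioester in 0.5–1 M MES. Leave the amine free, since N-acylation stops the reaction. Verify pH 6.5 after mixing.

2. Take NMR spectra after 18–24 hours at room temperature, counting diol esters and any 5′-ester separately. Adenosine with the alanine reagent should give around 20–25%.

3. Alongside these, incubate 0.5 µM labelled strand and 0.6 µM complement with 200 mM thioester in 500 mM KCl and 200–400 mM MES at pH 6.5 for 16 hours. This consumes little RNA. The complement is essential, because unpaired RNA is extensively acylated at internal 2′-hydroxyls.

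4. Include a duplex whose labelled strand ends in a 3′-phosphate. Very little product in that control confirms that the reaction is at the terminus.

5. Add 30 equivalents of competitor strand for 5–10 minutes, quench, and run a denaturing gel in pH 5.2 acetate buffer pre-cooled to 1 °C.

6. Compare yields and sites across the three substrates. Do not demand identical numbers, as an overhang like yours raises terminal acylation by up to about half relative to a nicked duplex.

Where adenosine differs markedly from the RNA or forms appreciable 5′-ester, screen on the duplex. Everywhere else, continue with adenosine and save the remaining RNA for confirming hits.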